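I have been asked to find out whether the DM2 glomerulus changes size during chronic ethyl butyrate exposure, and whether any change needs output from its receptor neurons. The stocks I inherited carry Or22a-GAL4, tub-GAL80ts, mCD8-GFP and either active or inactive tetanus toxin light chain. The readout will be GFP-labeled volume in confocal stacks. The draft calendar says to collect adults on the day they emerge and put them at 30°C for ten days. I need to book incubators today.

Before I book anything, what else could change that volume? The toxin itself can damage axons, particularly in young adults and when strongly expressed. This calendar combines both risks for ten days. Injured terminals could hide growth, and I would conclude that growth needs transmission. My inactive-toxin flies would give no warning, since they lack both the block and the injury. I need to regard the incubator setting as a dose and keep it as low as will work.

First, I will rear the crosses at 17°C and leave the adults there for about eight days. I must not cut this wait to save time, because it makes the axons less vulnerable.

Next, I will move them to 27.5°C for about four days, give odor or air during those days, and dissect around day 12. Both genotypes get identical handling. Any extension would need checking separately.

These numbers rest on practical experience with a single receptor class, and some damage may remain. So before the main run I will try a few ages, temperatures and durations with my stocks. I will code the slides and score beading, fragmentation and axon loss before measuring any volume. If I see injury, I will go older, cooler or shorter. Since a low dose might leave transmission running, I will also image odor responses in DM2 projection neurons and take the gentlest schedule that blocks receptor output.

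For the odor effect, I will divide each volume by the median of air-exposed flies of its own genotype. For the effect of silencing alone, I will compare raw volumes, because that division removes baseline differences.

Two limits belong in my write-up. Flies this old cannot tell me about plasticity restricted to the first days of adulthood. The toxin can also block neuropeptide release, so I cannot assign an effect to acetylcholine alone.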